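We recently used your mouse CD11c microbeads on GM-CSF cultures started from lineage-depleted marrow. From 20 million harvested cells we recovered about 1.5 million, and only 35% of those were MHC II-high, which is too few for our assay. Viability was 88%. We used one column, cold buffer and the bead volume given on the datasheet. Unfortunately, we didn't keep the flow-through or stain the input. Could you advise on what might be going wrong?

Most likely the culture contained few DCs at harvest, since lineage-depleted marrow can lag behind whole marrow. CD11c beads also capture macrophages and immature cells, so 35% MHC II-high is plausible even with a good separation.

Next time, stain the input, flow-through and eluate for CD11c and MHC II. If the input is low in CD11c, culture two to four days longer with fresh GM-CSF at 20 ng/mL, collecting the loosely adherent cells. If DCs stay scarce, keep feeding a spare well and count them on days 14, 17 and 21, since those from granulocyte-monocyte progenitors tend to peak after the second week. If many positive cells flow through, check that your column's labelled-cell capacity covers the load, filter out clumps and run the flow-through over a fresh column. If cells are missing from both fractions, elute firmly away from the magnet.

If your assay allows mature DCs, overnight LPS at 100 ng/mL raises MHC II. Otherwise, scale up and sort the MHC II-high cells.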